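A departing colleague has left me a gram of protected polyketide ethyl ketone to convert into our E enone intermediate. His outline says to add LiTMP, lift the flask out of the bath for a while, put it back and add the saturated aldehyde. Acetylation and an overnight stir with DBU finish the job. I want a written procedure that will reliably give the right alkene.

Lifting the flask out worries me. If the enolate passes −30 °C, I could end up with around one part Z to three parts E, and extra DBU is no dependable rescue. I will specify 30 minutes at −78 °C, 20 minutes at −50 °C by internal probe, and aldehyde addition back at −78 °C. An overshoot means repeating colder or separating isomers. Since this behaviour is established for few ketones, I will check the crude enone's vinyl integrals from a small run before risking the gram.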